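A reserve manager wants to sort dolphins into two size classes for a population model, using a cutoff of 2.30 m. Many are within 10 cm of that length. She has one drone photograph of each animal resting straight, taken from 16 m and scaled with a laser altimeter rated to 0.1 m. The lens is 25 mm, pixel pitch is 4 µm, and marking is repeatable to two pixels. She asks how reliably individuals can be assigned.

**1. Is a dolphin measured at 2.35 m safely in the larger class?**

It is not. The rating implies an uncertainty near 1.5 cm, but tilt and erratic readings over water can raise height error to around 0.35 m. Length inherits the fraction 0.35/16, or about 5 cm, which swamps marking and posture errors. This animal is only one standard deviation above the cutoff.

**2. How should she photograph borderline animals again?**

She should fly higher, near H = √(Lfs/(kp)). Animal length L = 2.3 m, focal length f = 0.025 m, height error s = 0.35 m, marking error k = 2 and pixel pitch p = 0.000004 m give about 50 m. At 40–50 m, if permitted, scatter should fall to half or a little less, with similar mean accuracy. Animals still within two standard deviations of the cutoff should be flagged as uncertain.

**3. What should she verify first?**

The assumed height error has only modest support. She should measure a float of known length on separate hovers at several heights, compare bias and scatter, and confirm that dolphin landmarks stay visible.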